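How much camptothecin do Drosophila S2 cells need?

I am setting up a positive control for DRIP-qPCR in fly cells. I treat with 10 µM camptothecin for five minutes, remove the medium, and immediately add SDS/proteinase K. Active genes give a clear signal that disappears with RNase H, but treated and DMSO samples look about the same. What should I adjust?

The natural first move is to raise the dose or harvest even faster, but neither addresses what SDS does to these samples. It denatures topoisomerase I while the drug has it trapped on cut DNA. The nicks can then never close, and nearby R loops probably unwind as you extract. DMSO cells carry few trapped complexes, so the loss falls mainly on your positive control. RNase H sensitivity only tells you that the surviving signal is hybrid.

Keep your dose and add a resealing period. Remove the drug at five minutes, rinse with PBS, and leave the cells in fresh medium at their normal growth temperature. After about 15 drug-free minutes, counting any spins, lyse in SDS/proteinase K at room temperature. Match that interval in the DMSO samples and record it alongside the pulse length.

This timing is borrowed from human cancer cells and may differ in cooler fly cultures. Run immediate and delayed lysis side by side at a few strongly transcribed genes. A larger treated-to-DMSO ratio after the delay would suggest that your harvest was hiding the response.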